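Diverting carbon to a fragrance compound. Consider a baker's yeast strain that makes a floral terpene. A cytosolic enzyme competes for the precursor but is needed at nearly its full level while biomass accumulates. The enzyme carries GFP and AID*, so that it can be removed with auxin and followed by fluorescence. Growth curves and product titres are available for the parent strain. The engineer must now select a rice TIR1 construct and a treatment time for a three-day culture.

Skp1-TIR1 suits this process because it preserves the starting enzyme level. Its easier ligase assembly and its success in fission yeast suggest a more aggressive receptor, but in S. cerevisiae it can be the gentler one. Plain TIR1 acts faster, yet may remove about a third of the target without auxin. The fusion loses little and needs roughly three hours for cytosolic depletion, a small delay in a three-day culture.

Express the receptor from a medium-strength promoter. With background-subtracted fluorescence from untreated cells, calculate leak = 1 − F(receptor)/F(no receptor), using identically tagged strains. Add 1 mM of the auxin NAA in early log phase, including to the receptor-free control, and follow F(t)/F(0) for several hours. Also compare untreated tagged and untagged strains, since tagging alone can change enzyme abundance and titre.

Then test induction before and after the diauxic shift. Early removal of a competing enzyme tends to help, but arresting growth before the production pathway is active can sharply reduce titre.

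The receptor ranking rests on limited reporter evidence, so confirm it by running both receptors with the actual enzyme.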